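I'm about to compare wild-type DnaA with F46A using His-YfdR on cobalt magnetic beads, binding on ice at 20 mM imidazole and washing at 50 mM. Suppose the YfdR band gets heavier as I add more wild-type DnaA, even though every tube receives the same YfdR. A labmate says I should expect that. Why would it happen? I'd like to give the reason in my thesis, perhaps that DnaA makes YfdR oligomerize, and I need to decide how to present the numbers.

Your labmate is right. Under those conditions, YfdR recovery grows with the dose of wild-type DnaA, and the same dose of F46A leaves it at baseline. The gain requires the specific contact that depends on Phe46. Simply having more protein in the tube does not produce it.

The step from that contact to better retention has not been pinned down. YfdR might oligomerize, as you suggest, or it might change shape. Alternatively, DnaA, which associates with itself and clings weakly to the beads, might provide an additional hold. A heavier band cannot distinguish these, so offer them only as possibilities.

Under any of them, the YfdR band responds to the binding you are measuring. If you divide by it, wild type gets the bigger divisor and some of the mutant's deficit in recovered DnaA disappears. Here is what I would do.

First, set up 10 pmol of His-YfdR with 20 pmol of each DnaA. If you include lower doses, match them between variants and leave the YfdR input unchanged.

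Second, run YfdR alone next to the highest wild-type and mutant doses, and run every DnaA dose without YfdR.

Third, keep your current beads and washes. There is no assurance that less imidazole or a nickel resin would abolish the effect.

Fourth, measure both proteins against their own standards within the linear range of your stain, preferably in three separate pull-downs.

Fifth, deduct the DnaA found without YfdR from the DnaA found with it, and compare the variants at each dose. Call this recovered DnaA, since it is undecided which calculation better represents affinity.

In the thesis, say that the additional YfdR recovery depends on the Phe46-mediated interaction and that its mechanism is unresolved. Make corrected DnaA your main graph, and put YfdR recovery in a graph next to it.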